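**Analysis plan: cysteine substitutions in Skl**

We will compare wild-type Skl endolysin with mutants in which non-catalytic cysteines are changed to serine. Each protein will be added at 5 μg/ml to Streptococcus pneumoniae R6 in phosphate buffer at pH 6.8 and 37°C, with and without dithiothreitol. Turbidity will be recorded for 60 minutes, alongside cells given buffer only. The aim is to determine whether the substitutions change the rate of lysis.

Run length was considered because a short recording can miss a slowed endolysin. This happens with the corresponding Pal mutants, which without reductant lag for an hour or more before lysing pneumococci rapidly.

Our proteins are Skl mutants. Under these conditions their steepest drop comes within about ten minutes, with or without reductant, so an hour captures it comfortably.

We will correct for decay in the buffer-only cells, inspect the raw traces, and compare maximal rates from Boltzmann sigmoid fits, listing any lag separately. Recording will end at 60 minutes as scheduled.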